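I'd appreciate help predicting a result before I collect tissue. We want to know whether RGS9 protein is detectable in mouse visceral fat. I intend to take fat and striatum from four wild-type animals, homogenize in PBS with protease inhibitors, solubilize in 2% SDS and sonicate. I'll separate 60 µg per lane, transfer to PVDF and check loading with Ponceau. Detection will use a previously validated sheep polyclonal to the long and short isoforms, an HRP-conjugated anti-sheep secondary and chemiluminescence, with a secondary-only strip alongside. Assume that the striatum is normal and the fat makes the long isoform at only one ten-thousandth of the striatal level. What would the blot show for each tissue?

Let's put rough amounts in each lane. The long isoform, RGS9-2, is enriched in striatum but is still a signalling regulator, so we might estimate 0.01–0.1% of total protein. In 60 µg, that gives roughly 6–60 ng. At one ten-thousandth of that level, the fat lane holds about 0.6–6 pg before transfer losses. A routine chemiluminescent blot of tissue lysate generally needs roughly tens of picograms or more. We therefore have striatum comfortably above the limit and fat probably below it. A longer exposure is unlikely to help, because matching a ten-second striatal signal would take about 28 hours, by which time the substrate would have faded and background would dominate.

Could the striatal band be a cross-reacting protein? To mislead us, it would need to be strong, run at the same size as RGS9-2 and have escaped the antibody's earlier validation. With plenty of authentic target in normal striatum, that is unlikely, so we can trust the positive control.

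We should also weigh background in fat, where residual blood proteins vastly outnumber RGS9. The anti-sheep secondary might recognize mouse immunoglobulin, but under reducing conditions those chains run near 50 and 25 kDa and would also appear on the secondary-only strip, provided it includes fat lysate. The heavy chain could resemble the short isoform, near 55 kDa, but would neither mimic nor hide the long one.

We should see a clear band at about 75–77 kDa in all four striatal samples and no convincing band at that position in fat, despite adequate Ponceau staining. We would not expect the mainly retinal short isoform in either tissue. The right conclusion would be that RGS9 is undetectable in visceral fat under these conditions, which does not mean it is absent. A dilution series of striatal lysate into fat lysate would let us put a number on that detection limit.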